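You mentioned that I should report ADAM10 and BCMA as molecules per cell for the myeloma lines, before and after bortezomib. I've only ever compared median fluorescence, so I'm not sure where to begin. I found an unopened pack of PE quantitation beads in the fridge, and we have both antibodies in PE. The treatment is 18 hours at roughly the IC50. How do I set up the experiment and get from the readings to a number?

You stain as usual, run the beads at the same settings, and use them as a standard curve to convert fluorescence into PE molecules per cell. First check the beads' expiry date and find the lot-specific values. I'm assuming they are Quantibrite-style beads, with four known PE levels. If the values are in MESF, report that unit instead.

Titrate both antibodies beforehand, because the calculation requires saturation. Then treat each line with bortezomib or vehicle for 18 hours. Fc block about 200,000 cells per tube, stain in 100 µL for 30 to 45 minutes at 4°C in the dark, wash twice and acquire unfixed. Include a viability dye and annexin V (in calcium-containing buffer), since many cells will be dying at the IC50. Each line and treatment needs its own PE FMO, as the drug can change autofluorescence.

Run the beads in every session, with all peaks and your brightest cells on scale, and leave the PE voltage and compensation unchanged between beads and cells. You can adjust scatter to find the beads. Collect about 10,000 bead singlets and 10,000 live, annexin-negative cells per sample.

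That gate matters especially if your ADAM10 clone is 11G2. It can almost stop staining apoptotic T cells, probably because exposed phosphatidylserine pulls its epitope against the membrane, and myeloma cells may behave similarly. Beads can't correct for a hidden epitope, so any ADAM10 drop on annexin-positive cells needs an independent check, such as surface biotinylation of sorted, intact cells.

Plot log10 median fluorescence against log10 PE molecules per bead and fit y = mx + c. The slope should be close to 1. For each sample, PE per cell is 10^((log10 median − c)/m). Convert the stained tube and its FMO separately, then subtract. For example, with m = 1 and c = −0.3, medians of 2,500 and 100 give about 5,000 and 200, or 4,800 PE molecules per cell.

Divide by the PE-to-antibody ratio, usually near 1 but worth confirming with the supplier. Report the result as antibodies bound per cell, since each antibody can bind one or two molecules, and use three independent experiments. A well treated overnight with a gamma-secretase inhibitor, such as 1 µM DAPT, makes a useful positive control because blocking shedding should raise BCMA.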